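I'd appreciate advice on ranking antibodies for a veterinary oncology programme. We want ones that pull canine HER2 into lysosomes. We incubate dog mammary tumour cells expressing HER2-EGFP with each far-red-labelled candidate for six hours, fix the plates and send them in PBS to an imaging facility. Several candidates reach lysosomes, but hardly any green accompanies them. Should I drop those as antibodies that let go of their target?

Keep them until you have imaged permeabilized wells. Your score could penalize the very antibodies you want, because EGFP loses over nine-tenths of its brightness at lysosomal pH. Even a cytoplasmic tag can meet acid after sorting into intraluminal vesicles, and fixing and shipping in PBS do not guarantee recovery.

Prepare twin plates with antibody-free and untransfected wells. Load fixable dextran for an hour, chase for six hours, run the uptake, and fix with 4% paraformaldehyde for 15 minutes. Then add saponin to just one plate, at 0.25 mg/mL in neutral PBS for 20 minutes at room temperature. Ask the facility to read both in neutral buffer at the same exposure and report background-corrected EGFP within dextran masks.

If saponin uncovers signal, rank candidates on the treated plate, relative to its antibody-free wells. For those still negative, use a noncompeting HER2 stain and lysosomal protease inhibitors before rejecting them.

Support for this effect is narrow and its link to retained acidity is unconfirmed, so pilot a few candidates first.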